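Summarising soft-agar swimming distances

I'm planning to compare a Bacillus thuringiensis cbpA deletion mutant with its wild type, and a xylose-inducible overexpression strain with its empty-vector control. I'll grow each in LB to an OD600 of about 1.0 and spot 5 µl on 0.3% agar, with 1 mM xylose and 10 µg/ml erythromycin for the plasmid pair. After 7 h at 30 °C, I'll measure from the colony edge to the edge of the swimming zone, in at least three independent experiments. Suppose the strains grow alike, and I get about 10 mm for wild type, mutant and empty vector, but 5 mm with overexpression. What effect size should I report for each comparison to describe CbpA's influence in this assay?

A cell in this assay leaves a late-exponential LB culture, settles into the agar as the drop soaks in, and then grows and swims outward along the nutrient gradients that the population creates. The distance at seven hours combines starting delay, growth, swimming and chemotaxis. Since the strains grow alike, slower growth does not explain the smaller zone.

One possible concern is induction lag. If the cells first meet xylose on the plate, they arrive with working flagella and little extra CbpA. Protein should accumulate over roughly an hour, however, which is a small part of the incubation. Any early unimpeded swimming would slightly understate the effect of sustained overexpression and could not create the reduction. Xylose and erythromycin could also affect the cells, but the empty-vector strain experiences both and travels as far as the wild type, so their influence is evidently small.

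A second consideration is that actively swimming wild-type cells may make little CbpA, leaving the deletion with little to remove. That would limit extrapolation to other conditions, such as biofilms, but it would not invalidate the measured comparison. Both deletion and wild-type zones should also have ample room to expand at 10 mm, so the plate edge is not concealing a difference.

Each strain should therefore be reported against its own control. Deletion versus wild type gives a difference of about 0 mm, or a ratio of 1.0, meaning no detectable effect. Overexpression versus empty vector gives about −5 mm, or a ratio of 0.5, meaning a 50% reduction in migration distance beyond the colony edge at seven hours. Each should carry its confidence interval, and the percentage should be described as distance rather than single-cell speed. CbpA is dispensable for normal spreading under these conditions, while its overexpression roughly halves it.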